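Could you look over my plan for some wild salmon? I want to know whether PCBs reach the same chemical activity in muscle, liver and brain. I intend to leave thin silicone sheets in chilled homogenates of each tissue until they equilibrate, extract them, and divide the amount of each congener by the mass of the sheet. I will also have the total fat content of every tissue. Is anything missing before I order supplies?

Add a microbalance weighing before and after exposure. Silicone absorbs lipid, which brings extra PCBs into the extract and inflates the apparent polymer concentration. Your fat figures are a doubtful substitute. In thawed marine mammal homogenates at 4 °C, sheets gain about half as much weight in brain as in the leaner kidney, so be ready for salmon tissues to differ too.

1. Weigh each sheet clean and dry to get m. After exposure, wipe it, rinse briefly with water, dry and reweigh. The gain divided by m is f.
2. Before the main campaign, run triplicate sheets and blanks for each tissue. Confirm that the gain exceeds weighing noise and matches the blank-subtracted lipid extractable from the sheets.
3. Calculate C = A / [m(1 + Kf)], where A is the blank-corrected amount and K is the congener's lipid/silicone partition coefficient, roughly 23 if you lack a value.

Provided the salmon pilot passes, begin with each sheet's own f, and move to tissue means if weighing noise dominates.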